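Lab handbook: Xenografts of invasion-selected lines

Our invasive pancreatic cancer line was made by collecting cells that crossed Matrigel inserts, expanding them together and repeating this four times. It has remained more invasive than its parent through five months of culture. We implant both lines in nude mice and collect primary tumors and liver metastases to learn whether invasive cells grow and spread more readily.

1. Before implanting, find a heritable marker of the selected cells, such as DNA content. Stably invasive lines can still contain many parental-like cells.
2. Measure the marked fraction in the injected batch, because proportions drift.
3. Compare it with the fraction in every lesion, using unfixed tissue and excluding mouse cells. Leftover parental-like cells can produce nearly all the growth.
4. Confirm ancestry with a copy-number marker, because ploidy can change.
5. Credit only the populations recovered. Depleted cells might still form tumors alone, so test them purified.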